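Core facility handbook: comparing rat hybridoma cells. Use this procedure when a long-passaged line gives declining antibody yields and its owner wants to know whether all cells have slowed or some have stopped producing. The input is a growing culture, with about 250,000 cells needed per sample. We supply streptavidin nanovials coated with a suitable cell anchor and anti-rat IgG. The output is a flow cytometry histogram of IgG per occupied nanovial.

1. Clear dead cells and debris on a density gradient, then wash and chill. This removes antibody carried over from the flask.
2. Resuspend in 50 µL and add about 1.4 µg of soluble anti-rat IgG in 5 µL, giving 25 µg/mL. **This must precede any contact with nanovials.** Producers still leak IgG in the cold, which can permanently label cells that have stopped. Use unconjugated antibody, because biotin would attach it to the streptavidin.
3. Pipette the unwashed suspension through a pellet of 350,000 nanovials for 30 seconds on ice, so that cells and blocker spread evenly.
4. Add 1 mL of cold, biotin-free medium. Allow one undisturbed hour on ice for attachment.
5. Pour onto a 20 µm strainer and rinse twice with 1 mL of cold buffer. **Finish this before warming**, as the blocker would otherwise compete for each cell's own IgG.
6. Turn the strainer over and flush with 2 mL into a tube precoated with buffer to limit sticking. Centrifuge at 300 × g for five minutes at 4 °C.
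7. Rotate in warm medium without blocker at 10 rpm and 37 °C for **30 minutes**, then stain on ice. Extended capture can saturate the coating and make slowed cells resemble healthy producers. Lengthen it only if a time course shows the need.
8. Compare empty nanovials from the sample with nanovials that never saw cells. Extra signal on the empties indicates wandering IgG. If known non-producers can be included and identified, their 90th percentile is a workable cutoff, although a tenth of them will exceed it by definition.
9. For each new line, run one loading with blocker and one without. These amounts come from human B cell work and may need adjusting. Accept a dose that lowers the negatives and preserves the bright peak.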